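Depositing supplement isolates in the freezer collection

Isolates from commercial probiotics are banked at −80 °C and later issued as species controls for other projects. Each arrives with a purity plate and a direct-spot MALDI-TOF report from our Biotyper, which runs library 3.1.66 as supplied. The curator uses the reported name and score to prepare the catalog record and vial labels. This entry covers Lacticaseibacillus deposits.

1. Hold any L. zeae deposit scoring 1.700–1.999, because it is probably L. rhamnosus. Do not default to L. casei, since even thirteen reference spectra do not make L. rhamnosus reliably match itself.
2. Run L. rhamnosus-specific PCR first, as the likeliest answer saves work.
3. Include known L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives, to expose cross-reaction.
4. Print labels only after an independent assay agrees, because this rule has limited support and a misnamed control misleads every borrower.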